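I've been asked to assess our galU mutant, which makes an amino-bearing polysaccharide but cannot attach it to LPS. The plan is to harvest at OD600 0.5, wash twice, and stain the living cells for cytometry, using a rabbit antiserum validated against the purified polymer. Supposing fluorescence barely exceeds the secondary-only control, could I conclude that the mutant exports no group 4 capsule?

Most people would first question the antiserum, but its validation shows that it recognises this polymer. I'm more interested in why we're keeping the specimen untreated, presumably to protect the target. A probe needs only a small feature, which often endures treatments that kill, so such caution can discard the better measurement. Coral algae fixed alive in formalin reportedly still exclude a viability dye, though nobody knows why.

Our durable feature is the set of sites the antiserum binds. Our vulnerable one is probably the capsule's hold on the cell, since live staining in this background can be faint and inconsistent despite export. I might be rinsing capsule away and calling that an export defect.

So a dim live result wouldn't establish absence. I need to fix before any wash, which probably cross-links the polymer in place by its amino groups. I'll pellet gently once, resuspend in PBS with 0.5% formalin, and agitate overnight at room temperature before washing and staining. I'll judge export only after comparing live and fixed halves of several cultures, with a polymer-negative strain and preimmune serum under both treatments.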